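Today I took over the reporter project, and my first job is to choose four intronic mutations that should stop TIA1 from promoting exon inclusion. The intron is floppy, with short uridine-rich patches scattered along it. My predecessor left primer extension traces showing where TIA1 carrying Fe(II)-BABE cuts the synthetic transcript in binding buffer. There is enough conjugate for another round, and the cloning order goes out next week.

Those traces could mislead me, because bare RNA lets TIA1 cut beside marginal patches too. Before choosing, I will repeat the cleavage in 9% splicing-competent nuclear extract, supplemented with 1 mM ATP and 20 mM creatine phosphate. Competing proteins probably hide marginal sites well enough to repay the radicals lost. Competition also calls for generous conjugate, so my 0.1 µM RNA gets 0.9 or 1.2 µM. The advantage is not well established, so I will run extract-free tubes alongside and pick mutations from whichever map rises most reproducibly above its mock-conjugated cysteine-free control.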